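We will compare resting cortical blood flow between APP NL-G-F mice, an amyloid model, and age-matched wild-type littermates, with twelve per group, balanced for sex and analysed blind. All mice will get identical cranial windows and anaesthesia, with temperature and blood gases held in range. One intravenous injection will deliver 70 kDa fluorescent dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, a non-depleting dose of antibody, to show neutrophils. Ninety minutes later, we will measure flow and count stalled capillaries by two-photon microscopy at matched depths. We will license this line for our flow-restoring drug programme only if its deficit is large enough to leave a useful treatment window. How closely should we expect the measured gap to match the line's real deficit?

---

Could the preparation itself distort the gap? Windows and anaesthesia affect cortical flow, but identical handling with controlled temperature and blood gases removes the obvious sources of bias. The 70 kDa dextran largely stays in plasma and, at tracer amounts, should barely alter viscosity. Twelve mice per group limits precision: the 95% interval will extend roughly 0.85 between-animal standard deviations either way. That is visible uncertainty, though, with no preferred direction.

The antibody is less obviously passive. Neutrophils lodging in capillaries contribute to reduced flow in amyloid mice, and anti-Ly6G at higher doses can release those stalls within minutes, before cells are depleted. Calling the dose non-depleting therefore does not establish that adhesion is unaffected.

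Is 0.1 mg/kg too little to matter? A 25 gram mouse receives 2.5 micrograms, which at 150 kDa is about 17 picomoles, or ten trillion molecules. In a little over a millilitre of plasma, that starts above ten nanomolar, enough for substantial binding by a good antibody. A few million circulating neutrophils, allowing a hundred thousand sites each, offer only a few hundred billion sites. Marrow will absorb some antibody, but circulating cells could still be heavily coated for ninety minutes. Coating does not prove altered function, yet I cannot dismiss this dose as a trace.

Wouldn't giving it to both groups cancel the effect? Only if both had equally many stalls to release. If amyloid mice have more, their flow would improve more, shrinking the gap. The stall count would fall too, so the two readouts would agree, and a suitable line could be rejected because it had already been partly treated.

I would expect the measured gap to be at risk of understating the real deficit, although I am only moderately confident of an effect at this dose and cannot give its size. Labs have reported mixed results on whether anti-Ly6G improves flow in amyloid mice. I would base licensing on flow and stalls measured with dextran alone, then inject the antibody afterwards to identify neutrophils in any remaining stalls.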